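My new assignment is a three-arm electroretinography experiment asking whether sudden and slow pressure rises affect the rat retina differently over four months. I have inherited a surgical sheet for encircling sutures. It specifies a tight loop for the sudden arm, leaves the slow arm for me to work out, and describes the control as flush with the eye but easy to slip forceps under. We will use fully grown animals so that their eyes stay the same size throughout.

The word "flush" stops me, because that control is really the recipe for my slow arm. A flat loop can take a rat eye from about 10 mmHg to 20 or more in three to five weeks. This happens even after eye growth ends, so adults offer no protection. Following the sheet would leave me measuring injured retinas against other injured retinas.

All three arms can share the placement: 8-0 nylon, five or six anchors under the conjunctiva at 1.5 mm behind the limbus, and a slipknot locked by three simple throws. Only tension differs. For sudden onset, I pull until forceps meet resistance. For slow onset, I lay the thread flat without constriction. For controls, I leave it standing visibly clear of the conjunctiva between anchors, and start over if locking the knot closes those spaces. I cannot count on another knot to help, as the cause of the apparent tightening is unknown.

With no established clearance to aim for, I first need photographed pilot eyes, watched for five weeks or longer. Those that remain normotensive become my templates.

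Tonometry two minutes after tying should confirm a spike near 45 mmHg in the sudden arm, but only time will separate the other two. Every rat therefore gets weekly awake readings, at one time of day, for all four months.

Before starting, I will commit to accepting controls with at least 80% of readings under 20 mmHg, and slow eyes with at least 80% at or above 20 from week five. Our baselines must support that threshold. I will also plot every eye and list all rejections.

Some controls will rise and some slow eyes will not. I will budget extras by animal, since fellow eyes tend to behave alike. Finally, I will judge function against both controls and baseline, keeping the hypertensive arms separate because their inflammatory responses can differ.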